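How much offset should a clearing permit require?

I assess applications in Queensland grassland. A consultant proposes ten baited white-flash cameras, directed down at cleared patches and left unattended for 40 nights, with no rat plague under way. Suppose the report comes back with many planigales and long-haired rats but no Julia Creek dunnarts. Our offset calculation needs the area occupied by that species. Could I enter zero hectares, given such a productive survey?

That report would not justify zero. Planigales and long-haired rats are just the animals these cameras excel at finding. The same setup, rebaited infrequently, confirms Julia Creek dunnarts somewhere near a tenth as often per night as box traps with fresh bait. The ratio is from a single park and results aren't consistent among labs, so ask the consultant to establish the dunnart's detection rate as follows.

1. Use a grid known to be occupied, and rotate box traps with the proposed cameras in short blocks. Keep bait equally fresh. Any camera survey relying on that rate must then be rebaited just as often.
2. Count independent records of the dunnart alone. A ten-minute gap is one workable rule for separating camera events. Give totals with and without uncertain identifications, which can change the comparison considerably.
3. Divide each total by the device-nights on which the equipment worked, giving p.
4. Report P = 1 − (1 − p)^n, the chance that n device-nights would reveal the species. Here n is at most 400.
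5. Work out the effort for your required probability C from ln(1 − C)/ln(1 − p), and redo both calculations with Poisson confidence limits on the counts.

To see what is at stake, pretend that p is 0.004 for traps and 0.0004 for cameras. The proposed survey would have only about a 15% chance of finding resident dunnarts. Reaching 95% would take around 750 trap-nights or 7,500 camera-nights, and more if recaptures inflated the rate or the permit site holds fewer animals.

One workable trapping design is 100 box traps, 50 m apart, for seven nights in the cool, dry season. Bait them with 980 g of peanut butter to 250 g of raw bacon, replaced about every four days. Even that can miss the species, so request repeat sessions, and leave the occupied area undetermined until you have them.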